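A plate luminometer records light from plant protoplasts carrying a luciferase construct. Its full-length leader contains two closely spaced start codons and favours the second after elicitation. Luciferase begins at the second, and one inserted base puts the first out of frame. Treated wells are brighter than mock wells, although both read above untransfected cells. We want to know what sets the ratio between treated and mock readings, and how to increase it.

Let R ribosomes reach the first start per minute, and let a fraction b bypass it. If a fraction q of those initiate at the second, light is proportional to R × b × q. With R and q steady, the background-subtracted induction ratio is b(elicited)/b(resting).

The frameshift only determines what captured ribosomes make. It leaves resting bypass in place, so we must reduce that separately while keeping elicited bypass.

First, improve capture with an adenine-rich Kozak context before the first start, including a purine at −3. Because this can still leak, also add about 15 nucleotides between the starts. The spacer is an empirical addition that the equation does not predict, and it too may be insufficient alone. Elicited bypass can survive both edits without native downstream coding sequence.

For n native intervening bases, n + 1 + 15 must not be divisible by three. Keep the full leader, and exclude extra starts and first-frame stops before luciferase.

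Support is limited to one leader, so measure both rates with each edit separately and together, and verify that mRNA stays level.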